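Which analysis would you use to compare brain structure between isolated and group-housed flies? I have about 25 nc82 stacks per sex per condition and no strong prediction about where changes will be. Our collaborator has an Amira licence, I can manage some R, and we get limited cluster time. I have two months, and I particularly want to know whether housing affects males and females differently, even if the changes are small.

I'd use deformation-based morphometry, which searches the whole brain without requiring you to choose regions. Registration is free with ANTs or CMTK, so save Amira for validation.

1. In the first two weeks, check stack quality and voxel sizes, downsample to 1 to 2 µm, and time ten trial registrations.
2. Register everything, affine then nonlinear, to the JRC2018 unisex template. Separate male and female templates would complicate the interaction. Inspect every alignment blind.
3. Calculate log Jacobian maps, which measure local volume differences, and smooth by about 3 to 5 µm.
4. Fit sex, housing, their interaction, staining batch and log brain volume, using FSL randomise with threshold-free cluster enhancement and 5,000 permutations. Analyse total volume separately.
5. Reserve the last fortnight for blind segmentation of the main hits in Amira.

Use the sex effect as a positive control. Males should show clear enlargement of the arch above the central complex, the ring around the mushroom body peduncle and their lateral junction. If they don't, check staining and registration.

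Test the interaction directly, since significance in only one sex doesn't show that the sexes differ. With 25 per group, you have about 80% power for an interaction of 1.1 standard deviations, before multiple-testing correction. Small effects could easily be missed, so report confidence intervals.

I'd also extract atlas neuropil volumes and fit the same model in R with false discovery rate correction. This is more sensitive to changes spanning whole regions, and is your fallback if time runs short, though it dilutes effects that cut across compartments, as those sex differences do. If flies shared vials, average or permute by vial, as vial mates aren't independent.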